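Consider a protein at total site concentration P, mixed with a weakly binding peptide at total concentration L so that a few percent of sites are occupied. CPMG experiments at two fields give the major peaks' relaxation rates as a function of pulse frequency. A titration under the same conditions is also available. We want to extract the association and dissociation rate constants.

Magnetization enters the bound state at rate pB·kex, where pB is the bound fraction. During each visit it dephases through Δω and decays through the bound R2. Pulsing refocuses the first loss, but rapid exchange among bound conformations adds decay that survives pulsing. A high bound R2 therefore lifts the plateau and shrinks the dispersion. An equal-R2 model reads this as a smaller pB, even with |Δω| correct.

Mass action gives Kd = (1 − pB)(L/pB − P), so underestimating pB inflates Kd. The population must instead come from the titration Kd. Rearranging gives P·pB² − S·pB + L = 0, where S = P + L + Kd, and hence pB = [S − √(S² − 4PL)]/(2P).

Impose this value in a Bloch-McConnell fit, floating both states' R2 per residue and field, a common kex, and each residue's |Δω|. It follows that koff = (1 − pB)kex and kon = koff/Kd.

The same decay should leave peaks weak near saturation, so check that those residues receive the large bound R2 values. Report the equal-R2 koff alongside yours.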